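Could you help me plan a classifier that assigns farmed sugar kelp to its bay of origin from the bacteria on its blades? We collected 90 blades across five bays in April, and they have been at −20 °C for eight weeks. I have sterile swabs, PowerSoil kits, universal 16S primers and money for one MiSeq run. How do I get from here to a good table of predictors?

Most people would swab and bead-beat, but swabs rupture kelp cells and soil kits can carry over more chloroplast DNA, costing reads your classifier needs. Instead, shake thawed pieces in sterile phosphate-buffered saline with 1% detergent–enzyme biofilm remover (BFR Peroxyvir) for two hours at 25 °C and 180 rpm. Clear debris at 300 × g for 15 minutes, then pellet the supernatant's bacteria at 10,000 × g for 10 minutes. Try the bead-free QIAamp Fast DNA Stool kit, since removing kelp inhibitors matters more than yield. Evidence is limited, so check chloroplast fractions on triplicates first.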